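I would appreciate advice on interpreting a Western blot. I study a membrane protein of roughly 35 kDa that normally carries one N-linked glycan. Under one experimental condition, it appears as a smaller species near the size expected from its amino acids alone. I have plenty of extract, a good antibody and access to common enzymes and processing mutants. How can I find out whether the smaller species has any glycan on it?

Start by finding out whether your gel can see a single sugar on this protein. Size markers cannot tell you, and matching one deglycosylated control means little if a trimmed form would run there too.

Two enzymes provide the test. PNGase F removes an entire N-glycan, whereas Endo H leaves its first GlcNAc attached. People often expect identical bands, since that residue is only 203 Da, but on a membrane protein of this size it can produce a visible offset. Mass is only one influence on mobility.

1. Obtain your protein in an Endo H-sensitive form, for instance from a mutant blocked early in processing.
2. Denature it, using 1% SDS at room temperature if it clumps on heating.
3. Keep one third untreated and digest the other thirds exhaustively, one with each enzyme. SDS inhibits PNGase F, so supply nonionic detergent first.
4. Run the digests next to each other, placing your smaller species on the other side of the PNGase F lane. Keep the bands fine and equally strong, because a heavy band can cover the offset.
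5. Look for three levels. Untreated protein should be highest, the Endo H product about 1–1.7 kDa lighter, and the PNGase F product a little lower still. Interpret your unknown only if that last separation repeats.
6. Read a match with the lowest band as support for complete absence of glycan. Read a slightly higher position as a sign of remaining sugar.
7. Treat the unknown with PNGase F as well. Movement confirms an N-glycan, but lack of movement could reflect an unresolved change, a resistant GlcNAc stub or core α1,3-fucose.

The evidence for one-sugar resolution is narrow and qualitative, and short gels or diffuse bands may show none. PNGase F's conversion of asparagine to aspartate may also affect position. Identifying any remaining sugars takes mass spectrometry or NMR.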